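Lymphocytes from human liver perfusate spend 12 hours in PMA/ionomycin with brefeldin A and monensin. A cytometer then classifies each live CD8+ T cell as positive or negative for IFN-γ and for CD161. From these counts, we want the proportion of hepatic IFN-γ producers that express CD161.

Let N be the number of IFN-γ+ CD8+ T cells, of which M contain CD161. The target is f = M/N.

An antibody applied to intact cells reaches only their surface. Stimulation depletes CD161 there, apparently by internalization, leaving a fraction s of the M cells detectable. Surface staining thus yields sM/N = sf, an underestimate that collecting more events cannot fix.

Permeabilization exposes internal protein and reveals a fraction r of the missed cells, giving f[s + r(1 − s)]. Provided the epitope survives and background is controlled, any recovery moves the estimate toward f.

So stain for viability, CD3 and CD8, fix and permeabilize with Foxp3 buffers, and block Fc receptors. Then add CD161 clone DX12 with anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C, and wash twice. Divide double-positive cells by N, reporting combined surface and intracellular CD161.

Neither s nor r is well established. Check whether this order brings the ratio of stimulated to unstimulated CD161+ frequency nearer one. Because M can include cells with newly made CD161, it need not reflect expression before activation.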